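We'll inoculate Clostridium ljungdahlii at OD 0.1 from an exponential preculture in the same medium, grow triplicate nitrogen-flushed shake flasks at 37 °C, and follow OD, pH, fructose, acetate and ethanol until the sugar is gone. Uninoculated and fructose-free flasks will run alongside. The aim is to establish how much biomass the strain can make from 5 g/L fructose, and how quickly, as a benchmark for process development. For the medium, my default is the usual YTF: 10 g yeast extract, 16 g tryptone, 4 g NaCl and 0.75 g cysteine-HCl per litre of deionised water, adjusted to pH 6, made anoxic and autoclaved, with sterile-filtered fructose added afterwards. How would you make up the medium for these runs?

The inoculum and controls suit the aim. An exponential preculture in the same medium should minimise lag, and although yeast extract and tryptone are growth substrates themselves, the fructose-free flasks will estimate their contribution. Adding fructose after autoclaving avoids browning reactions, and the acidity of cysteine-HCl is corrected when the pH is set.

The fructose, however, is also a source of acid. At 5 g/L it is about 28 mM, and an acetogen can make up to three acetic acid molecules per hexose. That is only a ceiling, since ethanol and biomass take a share, and the pH readings will show how much acidification occurs. Before attributing any slowdown to it, I should ask whether the recipe contains everything needed to build the cells. An acetogen depends on ferredoxin, hydrogenases and carbon monoxide dehydrogenase, all rich in iron. This medium uses deionised water and no trace metals, so its iron is whatever the yeast extract and tryptone happen to carry.

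The ingredient list cannot tell me whether that is enough. The answer comes from a small amount of experimental evidence on this organism: plain YTF tends to run short of iron, and supplementing it can roughly halve the batch time and give substantially more biomass. Deficient cultures still finish their fructose reproducibly, so your triplicates could agree on a misleading benchmark.

I would make your YTF as described, then add 20 µM iron(II), as 5.6 mg/L iron(II) sulfate heptahydrate from a sterile anoxic stock, along with the fructose. Use it for the preculture and controls too. Because ingredient lots differ, include a pair of flasks with twice that iron in the first run. If they grow no faster or denser, the dose is sufficient.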